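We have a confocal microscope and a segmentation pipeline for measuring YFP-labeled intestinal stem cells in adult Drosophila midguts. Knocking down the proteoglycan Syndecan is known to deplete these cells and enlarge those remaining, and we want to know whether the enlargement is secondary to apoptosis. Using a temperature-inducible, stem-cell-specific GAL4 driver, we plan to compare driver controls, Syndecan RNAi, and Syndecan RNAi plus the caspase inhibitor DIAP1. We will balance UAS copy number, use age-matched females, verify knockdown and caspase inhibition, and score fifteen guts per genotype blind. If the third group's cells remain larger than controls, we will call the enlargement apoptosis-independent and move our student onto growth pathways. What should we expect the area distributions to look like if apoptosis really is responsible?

The pipeline reports the areas of YFP-positive cells that remain in the epithelium, so each distribution reflects both growth and which cells survive. Apoptosis itself shrinks cells. It could raise the average indirectly, by removing small cells or prompting survivors to grow. Selective removal would trim the lower end, while compensatory growth would extend the upper tail. Blocking death should reverse either change, but a return to driver-control size assumes that DIAP1 has no effect on area itself.

Could the third group stay large for technical reasons? Incomplete protection could do it, but we are verifying caspase inhibition. GAL4 dilution would instead mimic rescue, and balanced UAS copies with confirmed knockdown cover that. Fifteen blindly scored guts should resolve a substantial shift when each gut counts as one replicate.

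DIAP1 itself is harder to dismiss. Caspases participate in normal progenitor turnover and have nonlethal roles, with the DIAP1 target Dronc helping to regulate intestinal progenitor quiescence and differentiation. Inhibiting them could retain older, larger cells or let cells begin differentiating and growing while still carrying YFP. Our third group could then remain enlarged even if the Syndecan effect had been completely rescued. None of the three genotypes separates that outcome from apoptosis-independent growth, and confirming that DIAP1 works would not help.

If apoptosis is responsible, we should expect the RNAi plus DIAP1 distribution to match that of DIAP1 alone, which may itself lie to the right of driver controls or have a longer upper tail. We cannot be sure DIAP1 will enlarge these cells, but the risk is credible enough to undermine the proposed decision rule. We should add a UAS-balanced, DIAP1-only group and compare the effect of Syndecan knockdown with and without DIAP1, using per-gut medians. An effect that disappears supports caspase dependence, while one that shrinks suggests a partial contribution. The student should move to growth pathways only if knockdown still clearly enlarges cells beyond DIAP1 alone.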